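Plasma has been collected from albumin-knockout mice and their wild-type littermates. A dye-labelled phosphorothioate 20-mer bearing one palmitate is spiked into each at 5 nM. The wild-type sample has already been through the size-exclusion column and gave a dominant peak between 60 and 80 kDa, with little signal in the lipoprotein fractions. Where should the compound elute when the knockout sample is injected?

Let F be free probe. A carrier with binding sites in excess, at molar concentration C, binds F × w, where w = C/Kd. Total probe is F(1 + Σw), so its share is w/(1 + Σw).

Delete albumin, insert measured knockout concentrations, and retain backbone binders. Histidine-rich glycoprotein, roughly micromolar with low-nanomolar Kd, weighs hundreds, whereas lipoproteins weigh tens. Since it is albumin-sized, expect 60–80 kDa again, with little lipoprotein shift. Position therefore cannot prove albumin binding in either sample. This replacement carrier remains unconfirmed, so test it by depletion and add-back.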